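When being detected takes more than being active, the tally comes out low. I have been reading about mild Newcastle disease vaccine vectors, which are counted by the damage they do to cultured cells. Some cell lines become infected with hardly a visible change, so positive wells are marked negative. Adding replicate plates would only repeat the bias.

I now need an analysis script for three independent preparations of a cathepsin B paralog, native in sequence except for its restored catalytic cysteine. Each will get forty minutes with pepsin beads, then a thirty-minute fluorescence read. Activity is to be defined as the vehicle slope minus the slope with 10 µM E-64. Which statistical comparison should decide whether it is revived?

That subtraction builds a second requirement into the number itself, and whatever fails it gets erased before any statistics begin. Cleavage here is like infection, and inhibition like visible damage. Uninhibited cleavage would be subtracted as background, and three preparations could agree nicely on a false zero.

A restored paralog can be active while resisting E-64, for reasons not established, and probe labeling can miss it too. It may also degrade itself quickly, which no script can correct. There is only one precedent, but I should allow for it.

I will request a room-temperature activation series, dense within five minutes, with each sample stopped in 10 µM pepstatin A, cleared and read immediately. The script will compare blank-subtracted initial slopes between mutant and matched inactive parent, with preparations as replicates. Rescue requires rates that rise with processing and concentration while parent and mock remain at background. E-64 sensitivity gets its own column and no say in the verdict.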